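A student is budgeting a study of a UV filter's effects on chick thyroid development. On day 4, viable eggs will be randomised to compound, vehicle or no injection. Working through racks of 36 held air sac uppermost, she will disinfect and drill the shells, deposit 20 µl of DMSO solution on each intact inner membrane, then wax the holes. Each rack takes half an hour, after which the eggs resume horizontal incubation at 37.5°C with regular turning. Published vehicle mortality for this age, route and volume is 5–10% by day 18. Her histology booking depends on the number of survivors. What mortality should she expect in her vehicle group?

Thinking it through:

The published figure matches the age, route and volume, so it transfers if handling is also comparable. Infection and drilling damage should be modest with disinfected shells, intact membranes and wax seals, and selecting viable eggs removes infertility and the earliest deaths. Half an hour of cooling is also usually tolerated.

Orientation during that half hour matters more. At day 4 the yolk can still rotate, carrying the embryo to the highest point. With the air sac uppermost, the embryo and its vessels come to lie just beneath the inner membrane where the dose lands. DMSO crosses membranes readily, so an intact membrane offers little protection. Although 20 µl is small relative to a whole egg, it is a large local dose for such a tiny embryo.

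Turning an egg horizontal immediately would move the embryo away from the deposit while the solvent disperses. In this plan, eggs remain upright until the rack is finished, leaving the first ones dosed in close contact for much of the half hour. Matching the published route and volume does not establish that this exposure is matched. Uninjected eggs would survive normally, while solvent deaths in both injected groups could obscure any compound effect.

She should therefore expect a substantial risk of vehicle mortality well above 5 to 10%, plausibly several times higher, mostly soon after dosing. The direction is reasonably likely, but a dependable percentage cannot be inferred. She should seal each egg and lay it horizontal immediately after dosing, then check that procedure in a small vehicle pilot before booking histology. The published range becomes a reasonable budget only if pilot survival supports it.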